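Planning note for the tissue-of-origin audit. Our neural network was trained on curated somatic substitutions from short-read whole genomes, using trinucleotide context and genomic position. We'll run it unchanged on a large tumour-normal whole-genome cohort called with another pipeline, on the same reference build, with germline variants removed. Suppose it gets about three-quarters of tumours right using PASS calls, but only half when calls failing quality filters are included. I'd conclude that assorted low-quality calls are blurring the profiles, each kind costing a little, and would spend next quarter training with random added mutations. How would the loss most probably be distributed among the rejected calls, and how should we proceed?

A fall from three-quarters to half shows that the rejected calls hurt collectively, but it says nothing about whether they hurt equally. The shared reference rules out a coordinate mismatch, and germline removal makes inherited variants an unlikely main cause. Pipeline differences may explain some errors on PASS calls, but both of your runs share that pipeline.

So I would ask what the network sees. Regional mutation density carries tissue information because it tracks chromatin state and replication timing. Scattered random calls mostly flatten that pattern while preserving its peaks and troughs, which should be tolerable until they become very numerous. Short-read artefacts behave differently. Mismapped reads and recurrent errors accumulate in the same repeats and difficult regions across patients, often in particular sequence contexts. They can create large false peaks in bins that were nearly empty in curated training data, and distort the trinucleotide spectrum at the same time.

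I therefore expect a lopsided loss, with one or two rejection classes accounting for most of it and many others costing almost nothing. My leading candidate is recurrent artefacts in repetitive or poorly mappable sequence, often flagged by a panel of normals. Some calls rejected only for weak support may be real and harmless. I am fairly confident about the concentration, and less so about which flag will carry it. Random added mutations would imitate this structure poorly.

Before committing the quarter, keep the network frozen and add each rejection class back to the PASS calls separately, then remove each from the full set, since flags overlap. Compare each damaging class with an equal number of random additions to separate structure from sheer volume. Use PASS calls meanwhile, and pursue random augmentation only if those random additions reproduce the loss.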